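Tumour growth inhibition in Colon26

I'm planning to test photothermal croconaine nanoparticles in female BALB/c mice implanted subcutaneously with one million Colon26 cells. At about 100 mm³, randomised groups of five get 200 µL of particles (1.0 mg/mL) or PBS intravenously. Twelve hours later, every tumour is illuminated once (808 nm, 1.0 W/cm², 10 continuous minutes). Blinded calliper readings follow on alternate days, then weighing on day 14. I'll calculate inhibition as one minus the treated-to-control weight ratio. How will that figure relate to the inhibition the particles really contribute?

The step I'd examine first is the light, because the controls receive it too. Ten minutes at 1.0 W/cm² delivers 600 J/cm², which sounds substantial, but albino skin, water and tumour tissue absorb weakly at 808 nm. I'd roughly expect several degrees of warming, taking a superficial tumour to the upper thirties or about 40 °C. Lasting damage from a single ten-minute exposure generally needs the mid-forties or higher. The controls should therefore grow nearly normally, and any small effect of light is already included in the comparison.

Then I consider what else the injection and handling do. The PBS is an ordinary intravenous volume, and both groups share the hair removal, restraint and any anaesthetic cooling. The particles amount to 0.2 mg, roughly 10 mg/kg, given once. To distort a photothermal interpretation they would have to slow a fast-growing tumour for two weeks without light, which is unlikely for a dye particle carrying no drug. Even that would still be a contribution from the particles, although proving that it requires light would take an unilluminated particle group.

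Finally, I think about what ends up on the balance. Heating produces oedema and a scab, which can inflate early calliper readings. By day 14 the swelling should have largely resolved. Some scar may remain, but 20 mg against a control tumour of roughly a gram would lower inhibition by only two percentage points.

I expect your figure to be a fair estimate of the inhibition the particles add under this illumination, with no substantial built-in bias, and probably close to what an untreated control would have given. I'd record tumour surface temperatures in both groups, dissect away skin and scab consistently, count complete regressions as zero weight, and report it as inhibition by particles plus laser relative to PBS plus laser.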